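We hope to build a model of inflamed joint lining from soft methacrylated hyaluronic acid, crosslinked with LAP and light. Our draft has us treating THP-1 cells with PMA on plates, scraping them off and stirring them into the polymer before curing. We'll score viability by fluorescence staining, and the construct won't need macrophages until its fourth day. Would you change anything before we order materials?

I'd try moving the PMA step to after curing. In photopolymerized PEG, plate-differentiated THP-1 macrophages can survive encapsulation badly although the monocytes cope well. Your polymer is different, and outcomes vary from lab to lab, so treat this as a possibility to test.

Embed monocytes in about three constructs and give them 200 nM PMA for 72 hours. Make three more following your draft, and compare viability before casting and after one and three days. If the embedded monocytes stay alive and gain CD11b and CD68, build the model that way.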